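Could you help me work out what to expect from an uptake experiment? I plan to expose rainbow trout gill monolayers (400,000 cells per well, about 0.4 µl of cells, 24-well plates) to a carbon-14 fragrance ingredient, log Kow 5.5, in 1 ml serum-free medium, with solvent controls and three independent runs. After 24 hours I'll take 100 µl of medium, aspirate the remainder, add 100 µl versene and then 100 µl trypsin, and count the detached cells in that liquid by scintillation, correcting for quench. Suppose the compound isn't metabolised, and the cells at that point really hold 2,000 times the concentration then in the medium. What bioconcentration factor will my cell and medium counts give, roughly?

The detail that stands out is that you don't rinse the monolayer, so any medium left after aspiration gets counted as cell content. With only 0.4 µl of cells, that would swamp the signal from a weakly accumulating compound. Here, though, the cells hold as much label as 0.4 × 2,000 = 800 µl of medium. A residual film of roughly 10 to 20 µl adds only about 1 to 3%.

The harvest should also preserve that signal. Anything that leaks from the cells into the versene and trypsin still reaches the vial, because you count the whole suspension. A compound with log Kow 5.5 will sorb to the plastic, but a few minutes in a small aqueous volume should release little compared with what the cells contain. Losses to plastic or air during exposure lower the medium concentration, which you measure directly at the end, so they don't distort the ratio.

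For example, if the medium contains 10 dpm per µl, your 100 µl sample gives 1,000 dpm. The cells contain 20,000 dpm per µl, giving 8,000 dpm, plus roughly 100 to 200 dpm of carryover. Dividing the cell count by 0.4 µl and then by the medium concentration gives about 2,025 to 2,050.

You should therefore get a bioconcentration factor of roughly 2,000 on a cell volume basis (log BCF about 3.3), with carryover lost in the ordinary scatter between wells.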